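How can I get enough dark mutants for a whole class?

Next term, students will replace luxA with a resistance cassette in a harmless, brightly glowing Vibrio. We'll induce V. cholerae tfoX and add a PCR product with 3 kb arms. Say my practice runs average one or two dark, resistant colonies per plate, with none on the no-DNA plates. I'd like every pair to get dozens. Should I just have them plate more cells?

The detail that stands out is that tfoX alone gives you a few real mutants. Weak but detectable transformation is the case in which to try adding qstR. Its product is required along with TfoX and can be the bottleneck, which heavier plating won't remove.

Get pCS32 or a similar IPTG-inducible tfoX-qstR plasmid. You need both genes, since qstR by itself gives very few transformants. The improvement can top a hundredfold, but that figure rests on one strain, so try yours before writing the handout.

Grow independent cultures with each plasmid at 30°C in LB plus 200 mM NaCl, 23.14 mM MgCl2, 4.2 mM KCl and 100 μM IPTG. Transform with 300 ng of your luxA fragment in 28 g/liter Instant Ocean, alongside no-DNA and strong-transformer controls. Plate for viable counts too, and compare resistant colonies per viable cell.

If co-expression gives a large gain, hand out that strain and choose a plating volume that gives each pair about fifty colonies.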